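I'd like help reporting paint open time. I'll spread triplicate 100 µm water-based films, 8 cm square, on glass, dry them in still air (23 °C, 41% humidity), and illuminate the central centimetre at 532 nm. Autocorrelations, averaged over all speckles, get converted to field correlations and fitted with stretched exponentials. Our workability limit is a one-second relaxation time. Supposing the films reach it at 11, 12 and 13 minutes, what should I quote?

I'll first check that the timing fits the water available. A 100 µm film holds roughly 50–60 µm of water, and still air at this temperature and humidity should remove something like 1–2 µm per minute. After twelve minutes, perhaps a fifth to a half has gone. That is enough to crowd the particles and slow them sharply, without the water running out.

I wonder next about the edges, which dry first and send a front inwards. That front would have to travel 3.5 cm to reach the illuminated area, whereas I'd expect roughly millimetres to a centimetre in this time. The centre should therefore represent the bulk of the film, although thin edges will set sooner.

Could the paint change too quickly for a one-second relaxation to be measured? Averaging a single speckle would take minutes and become unreliable as the film arrests. Averaging over all speckles provides the ensemble directly, so a window of several seconds to ten seconds should suffice. That is short beside both the twelve-minute drying time and the one-minute spread.

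I'd quote an open time of 12 ± 1 minutes (mean ± standard deviation, n = 3), defined as the time for the fitted field-correlation relaxation time to reach one second at the film centre. I'd add that this applies to 100 µm wet films, 8 cm square, on glass in still air at 23 °C and 41% humidity, and state the 532 nm wavelength and detection geometry.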